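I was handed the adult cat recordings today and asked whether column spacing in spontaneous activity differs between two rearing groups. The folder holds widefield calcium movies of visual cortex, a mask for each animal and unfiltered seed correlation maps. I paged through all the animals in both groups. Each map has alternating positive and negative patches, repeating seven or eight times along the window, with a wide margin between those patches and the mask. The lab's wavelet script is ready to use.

My first question is whether the script will have a real period to measure, because it returns a best wavelength regardless. If either group had broad, flat correlations, the masked maps would be plateaus, and their edges could produce believable spacings. I would then need to fit a uniform map inside each animal's mask and test the real values against those.

But I have already seen many cycles well inside the mask, in both groups and without a filter that could have created them. Modularity is not in doubt, so I will go ahead with the ordinary analysis and leave out the uniform maps.

1. I will confirm the pixel size for each session, since a calibration error would carry straight into the spacing.
2. I will apply one broad filter to all recordings, passing about 0.05–3.2 mm, and compute correlation maps from a regular grid of seeds.
3. I will read the approximate distance between neighboring positive patches and choose a search range that comfortably brackets it in both groups.
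4. I will fit Morlet wavelets with k = 7, 24 orientations and 0.005 mm steps, keeping the best wavelength at each location.
5. I will average over locations and seeds to get one spacing per cat. Seeds from the same cortex are not independent, so the number of cats is my sample size.
6. I will compare the groups with an unpaired test and report each animal's value, the group means and the confidence interval of the difference, alongside example maps.

If the groups differ, I can call that a difference in column spacing. If the interval is wide and includes zero, I will say that the data leave the question open. Either way, I will word the conclusion in terms of spontaneous activity, since these recordings contain no evoked responses.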